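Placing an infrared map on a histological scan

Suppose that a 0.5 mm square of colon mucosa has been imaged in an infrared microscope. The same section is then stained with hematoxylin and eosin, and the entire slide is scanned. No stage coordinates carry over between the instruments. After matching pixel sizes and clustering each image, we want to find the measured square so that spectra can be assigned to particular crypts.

Both instruments record empty slide as well as tissue. Mutual information (MI) rewards any consistent label pairing, including mucosa on glass, so background-rich positions can win even when background has its own class.

Identify background in both images, from low raw integrated absorbance and near-white color. Then maximize restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Here m and b are the fractions of pixels that are background in exactly one image and in both. Use α = 0.25 and one logarithm base, dropping the last term when b = 0. This softly penalizes tissue–background pairings while leaving tissue correspondences free.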